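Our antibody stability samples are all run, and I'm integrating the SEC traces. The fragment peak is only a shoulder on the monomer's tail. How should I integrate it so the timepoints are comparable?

I'd integrate the monomer and shoulder together, then split them with a perpendicular drop at a fixed position relative to the monomer apex. A shoulder has no reliable valley, so automatic detection will move the boundary between runs and can create a false trend.

- Choose the split from your most degraded sample, where the shoulder is clearest. Use the inflection where the tail flattens into the shoulder, with the second derivative as a guide.
- Express that position as a retention time relative to the monomer, so it follows small drifts, and apply it to every trace, including time zero.
- Draw one straight baseline from before the aggregates to after the last fragment, excluding the buffer peaks.
- Report each region as a percentage of total protein area at the same wavelength. Watch the total too, since a fall can mean insoluble aggregate has been lost.

The drop counts some monomer tail as fragment, so the change from time zero is more trustworthy than the absolute percentage. Before reprocessing everything, overlay the traces aligned and normalised to the monomer, and compare your reference standard across runs, if you included one. An ageing column increases tailing, which looks very much like growing fragmentation. If the reference has changed too, rerun any frozen retains together on a good column.

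A tangent skim is reasonable for a small, distinct peak riding on the tail, but it underestimates shoulders and can miss early ones entirely. Peak fitting with an exponentially modified Gaussian is better if tailing varies between runs, although the result depends on the model. Whichever you choose, use it throughout.

Finally, move the split about 0.05 minutes each way and check that the trend survives. If it doesn't, report monomer plus shoulder together and quantify fragments by non-reduced CE-SDS, which separates them much better.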